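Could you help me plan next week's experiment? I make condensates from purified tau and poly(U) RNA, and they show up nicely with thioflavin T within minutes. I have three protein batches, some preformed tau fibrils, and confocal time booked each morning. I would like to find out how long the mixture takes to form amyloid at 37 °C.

Take your timing from the half-time of whole-well thioflavin T (ThT) fluorescence, and confirm fibrils by electron microscopy. Your droplets probably light up immediately because their viscous interior restricts the dye. They could then remain round and equally bright while amyloid forms, so do not make brightening a requirement. Evidence for that behaviour is narrow, and comparing your images with the curves will show whether it applies to tau.

1. Mix each batch with RNA and 15 µM ThT in a sealed plate at 37 °C. Start reading at once, every 15 minutes, with 440 nm excitation and 485 nm emission. Keep shaking identical, and choose a gain at which your preformed fibrils stay on scale.
2. Subtract a blank of buffer, ThT and poly(U). If available, run a tau variant that condenses but cannot form fibrils.
3. For wells that clearly exceed control drift, compute f(t) = (F(t) − F0)/(Fplateau − F0), with F0 taken from fresh condensates. Report the time at f = 0.5 and its spread across batches. This marks half the signal change, which may differ from half the tau converting.
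4. Look at every trace. Time two phases separately, continue until you have a plateau, and describe flat traces as no conversion detected.
5. Prepare negative-stain grids of fresh and aged mixtures. Call conversion if new, unbranched fibrils accompany a sustained rise. They may be labile, so they need not survive detergent.
6. Seed parallel wells with your fibrils, expecting an earlier half-time, and check that a dye-free sample also forms fibrils.
7. Use the confocal sessions to record condensation and shape.

The curves cannot place fibril growth inside or outside the droplets. If your fibrils bind ThT poorly, switch to an electron microscopy time course. A claim of cross-β structure would need diffraction or structure determination.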